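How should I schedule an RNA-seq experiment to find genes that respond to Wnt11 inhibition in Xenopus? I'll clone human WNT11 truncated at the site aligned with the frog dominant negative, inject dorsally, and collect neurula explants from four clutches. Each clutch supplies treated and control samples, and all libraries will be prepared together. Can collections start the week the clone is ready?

Batch effects are the standard objection, and your paired samples and single library preparation answer it.

What the calendar omits is a test of a fragment designed purely by homology. Equivalent cuts in related proteins can yield unequal reagents, probably because the pieces differ in stability. Your cut gives human residues 1–283, which reach low levels and inhibit weakly. You would risk paying for a thin gene list and calling real targets unresponsive.

Allow a selection round before collecting. Orthologs needn't share a best endpoint, even with the cysteine present and no added tail: taking off another 12 residues raises the human inhibitor's activity and lowers the frog's. Clone 271, 283 and a neighbour simultaneously. Next, inject matched doses into siblings, alongside full-length WNT11 and the established frog inhibitor. Use some embryos for a loading-normalised blot against an epitope common to the human forms, and raise the rest for pitx2c staining. Look for protein levels near those of the full-length ligand and more embryos with no expression, as bilateral staining indicates too much signalling. Start your four collections once a construct meets both criteria.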